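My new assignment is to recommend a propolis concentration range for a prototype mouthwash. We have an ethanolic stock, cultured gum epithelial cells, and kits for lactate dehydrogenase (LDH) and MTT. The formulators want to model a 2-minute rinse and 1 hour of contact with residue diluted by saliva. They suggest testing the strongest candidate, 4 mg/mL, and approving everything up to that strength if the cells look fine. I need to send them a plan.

The words "everything up to" are what I have to test. An ethanolic plant extract can give little LDH release at a high dose yet damage cultured cells at lower ones. I don't know whether propolis does this to gum cells, but saliva will take the product through those lower concentrations.

So I'll halve from 4 mg/mL to well below the expected residue level and test both contact times. Ethanol stays equal throughout, in phenol red-free medium, alongside medium-only, vehicle and lysed wells. I'll express leakage as 100 × (treated − vehicle) / (lysis − vehicle), with 10% as the limit. A healthy MTT value won't cancel a failure.

I also need to know that the kit can see LDH through propolis. Every dilution goes into a fixed amount of lysate for comparison with vehicle, and a reduced signal means using dye exclusion instead. Absorbance at 370 nm, before and after spinning cell-free mixtures slowly for 4 minutes, will indicate how much drops out.

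For each contact time, I'll climb from the weakest dose, adding weaker ones if it fails. The formulators will get only tested concentrations below the first failure.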